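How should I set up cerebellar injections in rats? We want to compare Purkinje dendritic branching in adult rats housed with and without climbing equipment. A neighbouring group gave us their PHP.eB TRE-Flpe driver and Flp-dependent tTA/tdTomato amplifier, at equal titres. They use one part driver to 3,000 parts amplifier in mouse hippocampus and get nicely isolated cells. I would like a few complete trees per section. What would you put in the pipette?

Most people would copy the neighbours' mixture, then dilute the whole tube if too many cells appeared. Both moves can give you dark sections. The Flpe leak that triggers labelling depends on cell type, and mouse Purkinje cells want about 1:30, a hundred times more driver than you were quoted. Triggering also falls nonlinearly with genomes per cell, so overall dilution can cost far more cells than you intended.

For 1:30, combine 3 µl of undiluted amplifier, 1 µl of tenfold-diluted driver and 1 µl of twofold-diluted constitutive GFP virus as an infection marker. Keep those volumes and alter only the driver dilution.

That starting point is thinly supported even in mice, so treat rats as untested. Try 1:3, 1:30, 1:300 and 1:3,000 with replicates, injecting about 250 nl locally. After three weeks, count red cells among green Purkinje cells. Plenty of green with little red calls for more driver. Weak green points to delivery or tropism, and you may need another serotype. Then narrow in on the ratio giving separable trees.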